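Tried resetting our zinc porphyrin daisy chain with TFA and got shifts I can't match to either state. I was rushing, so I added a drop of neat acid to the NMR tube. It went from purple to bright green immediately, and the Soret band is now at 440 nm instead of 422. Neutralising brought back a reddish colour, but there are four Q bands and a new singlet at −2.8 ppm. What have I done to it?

You've stripped out the zinc. The excess TFA demetallated the porphyrin and protonated it to the green dication, with its Soret band at 440 nm. Neutralising then gave the free base, identified by its four Q bands and inner NH singlet at −2.8 ppm. This is usually easy to reverse.

- Dilute with dichloromethane, wash with aqueous bicarbonate and water, then dry. Check by mass spectrometry that the daisy chain is intact, especially if it has acid-sensitive stoppers or linkers.
- Stir in chloroform with five to ten equivalents of zinc acetate dihydrate per porphyrin, added in a little methanol. Allow a few hours at room temperature in the dark, warming to 40 °C if it stalls.
- Continue until the four Q bands become two, then wash out the zinc salts with water. Confirm that the Soret is back at 422 nm and the NH singlet has gone.
- Restore the ammonium sites and original counterion, for example with aqueous ammonium hexafluorophosphate washes if that was your salt. Leftover acetate or trifluoroacetate can disrupt crown binding and leave the shifts looking wrong.

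A drop of neat TFA is easily a hundred equivalents on NMR scale. For the next reset, add a 0.1 M stock by microsyringe, up to one equivalent per amine plus enough for any remaining base. Stop if any green persists.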